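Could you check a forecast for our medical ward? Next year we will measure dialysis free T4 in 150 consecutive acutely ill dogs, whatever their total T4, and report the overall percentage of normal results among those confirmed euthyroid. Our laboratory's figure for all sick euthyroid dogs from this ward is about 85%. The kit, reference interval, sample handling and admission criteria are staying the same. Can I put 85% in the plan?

Yes, use 85%, which means about 128 normal results if all 150 dogs prove euthyroid.

An overall figure misleads when it is applied to dogs selected for low total T4. That selection removes the animals whose free T4 is almost always normal, and among the remainder the normal share can lie anywhere from about two fifths to nearly all. You are enrolling dogs whatever their total T4, so the laboratory's figure describes the very population you will report on. It also comes from your own ward and measurement conditions, and needs no adjustment.

1. Ask how many dogs the 85% rests on, so that you can state its precision. Sampling variation in your own series will be roughly six percentage points either way, and somewhat more if many dogs miss follow-up.

2. Take one admission sample per dog. Keep to the same laboratory and handling routine as planned, and thaw any frozen serum only once.

3. Record illness severity and medication. Both can affect free T4, and the records will show whether your caseload has changed during the year.

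4. Confirm thyroid status independently. Retest dogs with low results once they have recovered, two to four weeks after discharge, because low values during illness do not establish hypothyroidism. List dogs without follow-up separately.

5. Multiply the lower reference limit by the assay's coefficient of variation near that limit. Flag results that fall short by less than this amount as borderline.

6. Divide the number of confirmed euthyroid dogs with normal admission free T4 by the total number confirmed euthyroid, and give an exact binomial 95% interval.

Label the result as applying to all sick euthyroid admissions on your ward. Findings differ between laboratories for reasons that remain unclear, so anyone borrowing your percentage should check it against their own laboratory's data. Your forecast can go in as written.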